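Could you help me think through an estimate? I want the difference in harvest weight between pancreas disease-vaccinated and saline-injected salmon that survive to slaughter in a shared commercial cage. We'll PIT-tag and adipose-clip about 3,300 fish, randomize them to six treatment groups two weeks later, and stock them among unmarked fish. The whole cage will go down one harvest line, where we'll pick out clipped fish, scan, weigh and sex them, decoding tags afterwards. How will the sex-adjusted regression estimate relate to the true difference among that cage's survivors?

Bias would require something that changes weight or recovery differently between the groups, apart from the treatment itself. Anaesthesia, tagging and clipping can check growth, but all study fish receive them before randomization, with two weeks to recover. Saline controls share the injection handling. Any appetite loss or adhesions caused by the vaccine or its adjuvant belong to the effect being estimated.

Identification deserves a closer look. Tags can be shed, adhesions might alter the retention of an abdominal tag, and clips can be missed on a fast line. However, much tag shedding occurs early, properly clipped adipose fins rarely regrow, and the pickers cannot see treatment. Losses would have to depend on both group and weight to matter. As a rough illustration, losing an extra 2% of one group, averaging 500 g from its mean, would shift the contrast by only 10 g. Fasting and bleeding apply equally to all groups, and scanning before gutting avoids losing tags with the viscera.

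Vaccination may also change which fish survive, and sharing a cage may alter exposure for the controls. These would matter for an effect across all stocked fish or separately vaccinated cages, but the target here is this cage's survivors.

The regression should therefore give an approximately unbiased estimate of the true sex-adjusted difference among those survivors. With about 550 fish per group before losses and an assumed standard deviation of 1 kg, the standard error would be roughly 60–80 g. Adjusting for sex should mainly improve precision.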